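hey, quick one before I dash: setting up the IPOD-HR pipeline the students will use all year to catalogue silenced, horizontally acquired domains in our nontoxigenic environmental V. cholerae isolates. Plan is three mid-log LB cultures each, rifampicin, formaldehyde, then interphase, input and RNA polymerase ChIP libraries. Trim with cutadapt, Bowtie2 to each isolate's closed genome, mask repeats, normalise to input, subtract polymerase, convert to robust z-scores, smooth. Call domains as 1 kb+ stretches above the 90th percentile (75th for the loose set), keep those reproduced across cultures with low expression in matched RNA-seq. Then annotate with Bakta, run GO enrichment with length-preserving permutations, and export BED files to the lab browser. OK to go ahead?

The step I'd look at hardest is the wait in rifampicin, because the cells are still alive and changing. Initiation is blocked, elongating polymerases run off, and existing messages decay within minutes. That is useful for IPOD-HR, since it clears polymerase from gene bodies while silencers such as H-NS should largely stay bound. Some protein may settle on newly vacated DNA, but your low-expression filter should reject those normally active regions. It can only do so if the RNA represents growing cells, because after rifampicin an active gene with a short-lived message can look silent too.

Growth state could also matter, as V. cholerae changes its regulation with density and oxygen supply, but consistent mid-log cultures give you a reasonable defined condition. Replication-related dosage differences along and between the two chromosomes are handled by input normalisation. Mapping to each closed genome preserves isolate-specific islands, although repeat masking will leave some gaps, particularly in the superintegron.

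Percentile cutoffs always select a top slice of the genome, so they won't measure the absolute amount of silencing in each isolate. That is tolerable for a catalogue, but is the top slice where silenced islands will be? The score reflects recovery at the interphase, and a heavily coated complex that partitions elsewhere would score below background. You haven't established the sign for H-NS-bound DNA in these isolates. If it is negative, both cutoffs will miss the AT-rich islands in every culture, while other quiet regions fill out a convincing list. No later filter could recover them.

With a year's work depending on it, I wouldn't release the pipeline as written. Add a mirrored call for stretches of at least 1 kb below the 10th percentile (25th for the loose set), kept as a separate class and accepted only if the depletion precedes polymerase subtraction, which can create troughs. Then inspect known silenced islands in one isolate to see which class contains them before the students start.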